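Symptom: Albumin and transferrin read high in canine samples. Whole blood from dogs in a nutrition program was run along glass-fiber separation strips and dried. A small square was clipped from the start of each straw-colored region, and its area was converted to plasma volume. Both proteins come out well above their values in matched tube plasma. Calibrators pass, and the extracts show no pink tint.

Likely cause: Membrane bordering the red cells can give almost double the protein per area found farther along, even without hemolysis.

Remedy: On fresh strips, measure from the red-cell edge, reject the first 5 mm, and extract everything from 5 to 20 mm as one full-width piece within the plasma. If all proteins still shift together between replicates, multiply each response by mean total protein divided by that strip's total protein, retaining the originals. These distances are unconfirmed for dogs, so check them by assaying successive 5 mm sections.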